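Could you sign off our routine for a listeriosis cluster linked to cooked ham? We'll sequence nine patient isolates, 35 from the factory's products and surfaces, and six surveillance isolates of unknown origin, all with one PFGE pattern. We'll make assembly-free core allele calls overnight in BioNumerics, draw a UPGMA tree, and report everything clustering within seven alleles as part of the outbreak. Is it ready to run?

Undersampling the source is the usual objection, but 35 isolates from products and surfaces should give a fair view of it.

My hesitation is that every decision rests on how many differences there are, regardless of who shares them. Shared changes identify a family, whereas individual ones merely spread it out. Once that spread exceeds the gap to a neighboring family, counting confuses the two.

Any of your surveillance isolates could come from another producer carrying this lineage, yet be closer to the ham isolates than some are to each other. Your cutoff and UPGMA could both admit it, extending the outbreak to food or illness unconnected with the factory.

Revise the routine so that clade membership decides. Run assembly-based calling too and use the summary calls, ignoring missing loci pairwise. Then replace UPGMA with neighbor joining. Make both changes, since assembly-free core calls can misplace a close outsider even with neighbor joining, possibly because more loci go uncalled. How often that happens is unknown.

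Root on an isolate of the same sequence type with another pattern, and check that known unrelated PFGE matches fall outside the clade of factory isolates and linked patients. Report distances beside the tree, but call membership provisional until whole-genome MLST or SNPs and the traceback support it.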